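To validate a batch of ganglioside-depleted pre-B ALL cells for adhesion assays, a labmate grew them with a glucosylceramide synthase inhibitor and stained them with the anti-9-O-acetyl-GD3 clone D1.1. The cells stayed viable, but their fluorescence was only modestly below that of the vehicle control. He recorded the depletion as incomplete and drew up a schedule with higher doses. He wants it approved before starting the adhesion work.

Hold the dose where it is until the lipid has been measured. He should extract treated and control cells without alkali and compare 9-O-acetyl-GD3 by mass spectrometry or thin-layer immuno-overlay. A higher dose is justified only if substantial ganglioside remains.

Residual fluorescence could come from proteins, whose glycans do not require glucosylceramide synthase. D1.1 recognizes many proteins in pre-B ALL extracts, including species at roughly 100 and 75 kDa, and their contribution to staining is unknown.

To look for them, he should lyse cells in 1% Triton X-100 at pH 7.4 and probe adjacent blot strips with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc reagent. The last detects 9-O-acetyl sialic acid, which persists on proteins through electrophoresis and transfer. The larger band is attributed to sialylated nucleolin, although the evidence for D1.1 is indirect. Blotting a nucleolin immunoprecipitate with D1.1 would check that in his line.

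If the lipid is already depleted, he can begin the adhesion assays at the present dose, even though the cells still stain.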